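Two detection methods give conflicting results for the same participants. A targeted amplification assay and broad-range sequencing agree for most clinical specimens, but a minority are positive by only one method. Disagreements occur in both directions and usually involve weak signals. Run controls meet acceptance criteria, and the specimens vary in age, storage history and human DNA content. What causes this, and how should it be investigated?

The likeliest cause is sampling variation near the detection limit. With only a few target copies, one aliquot receives enough and another doesn't, producing weak disagreements in both directions despite good run controls. At an average of one copy per reaction, about 37% of reactions contain none. Host DNA, degradation and sporadic contamination can add to this.

I'd investigate in this order.

1. Check the existing data. Plot each direction of disagreement against Ct, target read count, depth, human DNA content, storage time and batch. Confirm that both methods used the same specimen and extract.

2. Test repeatability. Run discordant extracts in five or six targeted replicates and duplicate sequencing libraries, blinded, alongside weak concordant positives and negatives. Intermittent detection with clean negatives supports low copy number, which more input or concentration can improve.

3. Examine consistent sequencing misses. Human DNA or abundant other organisms can crowd out the target, so sequence deeper or enrich for it. Host depletion works best on fresh specimens and can lose microbial DNA from frozen ones.

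4. Check inhibition and degradation. Test a spiked control in neat and fivefold diluted extract, and clean up any that delay it. If misses track storage history, check fragment size and use a shorter amplicon or an unthawed aliquot.

5. Verify unexplained positives. For sequencing, look for misassigned relatives, reads in blanks and strong positives in adjacent wells or sharing an index. Re-extraction and unique dual indexes address most carryover. Don't discard reads just because the targeted assay has a better detection limit, which applies only to what reaches its tube. Where genital chlamydia is very common, for example, its reads in test-negative women may well be missed infections. Convincing reads with repeatedly negative amplification of the same extract suggest primer or probe mismatches. For amplification-only positives, sequence the product to check specificity.

Resolve what remains with a fresh extraction, from a separate specimen if available, and an assay for a different locus, ideally digital PCR. Include concordant specimens, because retesting only disagreements inflates apparent accuracy. Reclassify confirmed cases as positive, keeping the original results for the method comparison.

For future runs, establish each method's 95% detection limit in realistic matrix, using about 20 replicates near the limit. Report positive and negative percent agreement, and call unconfirmed weak results indeterminate.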